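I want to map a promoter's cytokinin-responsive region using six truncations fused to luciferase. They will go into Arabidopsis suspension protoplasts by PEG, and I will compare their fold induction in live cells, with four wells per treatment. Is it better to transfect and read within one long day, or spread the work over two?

The two-day version leaves uninduced constructs waiting much longer, and a gene that is barely on can achieve a lot given time. Bacteria holding a transposon and its repressed, hyperactive enzyme can gradually die out, probably from stray transposition.

Your equivalent is hormone-independent expression, which probably stocks the cells with luciferase before treatment. Responsive and unresponsive truncations would both give ratios near one, and you could miss the boundary between them.

Use one day. Resting overnight drives up background and can mask most induction, even with the cells' own genes still responding. Add 200 µM luciferin about 6 hours after transfection, record an hour of baseline, then add 1 µM trans-zeatin or mock and resume reading at once.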